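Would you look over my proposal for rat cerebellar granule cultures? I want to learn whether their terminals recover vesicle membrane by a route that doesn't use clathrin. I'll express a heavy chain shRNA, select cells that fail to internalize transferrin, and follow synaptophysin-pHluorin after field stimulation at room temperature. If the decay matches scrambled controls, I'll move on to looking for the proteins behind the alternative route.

A matching decay wouldn't yet justify that search. Cultured mouse hippocampal neurons at room temperature lose most transferrin uptake at roughly 75% somatic clathrin depletion, yet retrieve vesicles almost normally. Near 90%, retrieval is badly impaired too. Whether granule cells behave that way is an open question, and hippocampal results conflict between labs, so find out in your own dishes.

Extend the knockdown toward 90%, sampling daily. At each point, measure uptake, retrieval and clathrin in both somata and terminals. Normalize pHluorin to its peak and plot both processes against the protein remaining.

If retrieval stalls, check that shRNA-resistant wild-type heavy chain restores it, that acid quenches the residual fluorescence, and that AP2 and dynamin levels hold. Proving a direct role would also take acute inactivation.

Should both processes fail together, your transferrin selection is adequate. Should retrieval persist, claim tolerance of that measured depletion and no more. Should it fail only at deep loss and be rescued, conclude that it needs clathrin and shelve the search.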